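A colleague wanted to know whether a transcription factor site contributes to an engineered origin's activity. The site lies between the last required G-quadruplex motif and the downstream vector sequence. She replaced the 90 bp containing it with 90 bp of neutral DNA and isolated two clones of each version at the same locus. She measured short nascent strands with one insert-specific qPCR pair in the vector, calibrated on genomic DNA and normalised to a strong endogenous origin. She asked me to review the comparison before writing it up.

Her shared primer pair is appropriate. With an edit in this region, I first check whether it changes how far the amplicon lies from the G4. Nascent strand signal forms a peak, and a deletion that draws the amplicon less than 200 bp closer can roughly double apparent activity, although that size is only loosely established. Such constructs need separate primers placed at matched distances.

Here, 90 bp came out and 90 bp went in. Counting from the 3′ end of the last required G4 to the amplicon midpoint gives the same distance in both versions, and the primer sites are untouched. Designing a second pair to compensate would add a difference in efficiency with no spacing difference to remove.

She should complete the analysis as planned, accounting for copy number and checking background about 5 kb away. She can then divide the mutant's normalised enrichment by the parent's and show both clones of each. A reproducible difference can be attributed to the replacement, on the usual assumption that initiation remains anchored to the motifs.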